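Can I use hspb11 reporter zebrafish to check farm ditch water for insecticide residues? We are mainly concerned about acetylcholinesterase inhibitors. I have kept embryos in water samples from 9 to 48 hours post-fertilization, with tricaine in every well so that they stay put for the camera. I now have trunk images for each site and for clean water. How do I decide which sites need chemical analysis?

**Best answer:** Repeat the exposures without tricaine, adding it only when you take the pictures. These inhibitors switch on the reporter by overworking muscle. Anesthesia blocks that, so contaminated water could look clean.

Run sample and clean water, each with and without tricaine, at 20–30 embryos per group, and look for extra twitching in the awake fish. Within each anesthetic condition, divide mean sample fluorescence by mean clean-water fluorescence. Prioritize sites whose awake ratio exceeds control scatter, say 1.5-fold, while their anesthetized ratio stays near one. A flat signal cannot certify water as safe.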